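Dear student,

An instrument that cannot distinguish two contributions reports their sum, and we tend to name the sum after our favourite. Routine quantitative PCR gives the same product from a gene's coding RNA and from RNA off the other strand. That is possibly why a transgene meant for one thymus cell type can seem active in several.

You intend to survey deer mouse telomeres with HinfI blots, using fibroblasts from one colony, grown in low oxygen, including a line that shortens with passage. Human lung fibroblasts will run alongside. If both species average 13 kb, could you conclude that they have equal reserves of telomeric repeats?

A gel is as blind to sequence as that PCR is to strand. Your repeats are the coding RNA, and the subtelomeric stretch left after cutting is the opposite strand, counted regardless. In C57BL/6 laboratory mice this stretch is near 10 kb, against a few in humans, so equal fragments conceal much smaller mouse reserves. Deer mice may differ, but until you check, a tie would not establish equality.

The PCR can be redesigned to read one strand, while your gel needs an estimate of the excess. Put equal amounts of digested DNA from widely separated passages on the same gel. Graph mean fragment length against total repeat signal and, if it is linear, read the length at zero signal. Deduct this from the deer mouse means, correct the human value separately, and base your conclusion on the remainders.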